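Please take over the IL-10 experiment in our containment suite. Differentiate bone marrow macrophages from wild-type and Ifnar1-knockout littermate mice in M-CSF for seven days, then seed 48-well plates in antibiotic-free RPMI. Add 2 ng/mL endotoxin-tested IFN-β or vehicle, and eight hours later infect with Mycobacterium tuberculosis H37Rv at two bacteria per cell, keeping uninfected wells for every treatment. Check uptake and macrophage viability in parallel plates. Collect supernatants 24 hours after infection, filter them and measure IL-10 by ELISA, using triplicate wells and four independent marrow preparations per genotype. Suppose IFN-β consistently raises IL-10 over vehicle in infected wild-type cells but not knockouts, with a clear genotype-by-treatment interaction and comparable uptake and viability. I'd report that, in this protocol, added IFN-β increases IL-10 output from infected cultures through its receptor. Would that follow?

Let's walk the IL-10 from the macrophage to the ELISA reading. It is secreted into the medium, where some binds receptors and is taken back up, and some degrades. At 24 hours we therefore collect what has accumulated. IFN-β could alter consumption or timing as well as synthesis, which would matter if we claimed a higher transcription or secretion rate. Our claim concerns output from cultures in this protocol, and net accumulation is a fair measure of that.

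Could we simply have more producing cells, or more bacteria stimulating them? Type I interferon can affect macrophage survival during tuberculosis infection, but comparable viability and uptake make those explanations unlikely. The bacteria double roughly once a day, leaving little time for burdens to diverge. The uninfected wells also show how much IL-10 appears with IFN-β alone.

Next we filter the supernatant, and some cytokine may stay on the membrane. With the same medium and handling throughout, that loss could lower absolute concentrations or obscure a small difference, but it is very unlikely to create a consistent increase confined to treated wild-type cultures. IL-10 still inside the cells is also missed, but it isn't part of the output we are describing. The added IFN-β travels into the ELISA too, yet any direct cross-reaction should appear in treated knockout and uninfected wells.

That leaves the route of the signal. Infection induces endogenous type I interferon, so the genotypes may have different baselines. We compare each against its own vehicle, however, and the interaction tests the difference between those responses. Endotoxin is a poor explanation because the preparation was tested and the knockouts retain TLR4. Downstream mediators may contribute, which is compatible with receptor dependence.

I think the risk of this reading misleading us is low, and I am quite confident it follows from the results you describe. We should go ahead as planned and report that, in this protocol, added IFN-β increases IL-10 output from infected cultures through its receptor.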